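A microbiologist would naturally assume that replacing tyrosine with phenylalanine mimics an unphosphorylated protein. In the tail of one bacterial kinase, it instead imitates phosphorylation, probably because both changes break a contact between subunits. The inferred effect on polysaccharide production comes out backwards.

Cell biologists meet a related difficulty with ATG2A, which tethers membranes and passes lipids between them. Mutants labelled transfer-deficient can also tether badly, so their failure in cells cannot be assigned to transfer alone. In each case, the altered residues have a second duty.

**Worked case**

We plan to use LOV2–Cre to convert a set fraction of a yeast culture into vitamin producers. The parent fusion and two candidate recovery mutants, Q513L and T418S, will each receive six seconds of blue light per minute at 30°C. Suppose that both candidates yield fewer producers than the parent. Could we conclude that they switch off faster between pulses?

The inference reads a mutant's label as a full account of its behaviour. When functions share parts, several may be impaired, and the intended one absorbs the blame. Here recovery corresponds to phosphorylation or lipid transfer, and switching itself is the second duty, possibly because both depend on the same fold. A broken switch could pass for a quick one.

The conclusion is premature. Recovery mutations can damage switching, often by raising dark activity; Q513L, which actually slows recovery in isolated LOV2, instead loses photoactivation in this fusion. Reports from other groups are mixed, so first compare each construct lit and unlit, and discard leaky or unresponsive ones. Then raise illumination from 10% to 50%. A faster variant should catch up with the parent, as T418S does. Estimate its deactivation from the fusion data, expecting up to about a twofold change, far short of the 14-fold change in isolated LOV2.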